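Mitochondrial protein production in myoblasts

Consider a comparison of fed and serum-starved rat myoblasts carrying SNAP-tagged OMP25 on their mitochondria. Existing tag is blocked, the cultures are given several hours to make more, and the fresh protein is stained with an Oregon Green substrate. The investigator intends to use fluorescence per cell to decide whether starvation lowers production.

Fluorescence reports the protein that was made and is still visible when the cell is measured. The customary half-hour washout at 37°C gives mitophagy time to carry labeled protein into lysosomes, where it is digested and the dye can be quenched. If starvation accelerates this traffic, starved cells will seem less productive even when both cultures are timed identically.

Such loss is known from activated mouse CD8+ T cells, and its speed in myoblasts must be established with a time course. After labeling, wash two or three times in cold buffer and measure one portion at once. This is the best estimate of synthesis, provided it stands clearly above tag-negative and freshly blocked controls. Incubate other portions at 37°C with vehicle or 20 nM bafilomycin A for 30, 60 and 120 minutes.

Subtract the time-matched tag-negative median from each sample median to obtain S(t). Retention is S(t)/S(0). A decline that bafilomycin slows indicates lysosomal clearance and calls for immediate readings thereafter. If the specific signal is stable in both cultures, the ordinary washout can stay.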